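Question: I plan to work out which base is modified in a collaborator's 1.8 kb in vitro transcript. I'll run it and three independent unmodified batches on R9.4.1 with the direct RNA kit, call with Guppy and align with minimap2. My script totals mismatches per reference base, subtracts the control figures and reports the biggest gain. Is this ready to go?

Best answer: Your script holds a contest among four categories that aren't equally sturdy, using a sensor that covers several residues at a time. Under those conditions the frailest category may win even when the change is beside it.

For Guppy on R9.4.1, that is U. Both pseudouridine and biotinylated cytidine give their biggest gain there, the latter probably by disturbing adjacent calls. Your subtraction removes the old errors but leaves the misplaced new ones, so you could report U for a modified C.

Keep the sequencing and change the script, because the subtraction needs to happen at each position before any grouping by base. Rank those differences, then count bases in the top and bottom 5%, about 90 sites each. Your candidate is the base enriched at the top over both the bottom and the transcript overall. Try other cutoffs, and check that comparing controls alone produces no such enrichment.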